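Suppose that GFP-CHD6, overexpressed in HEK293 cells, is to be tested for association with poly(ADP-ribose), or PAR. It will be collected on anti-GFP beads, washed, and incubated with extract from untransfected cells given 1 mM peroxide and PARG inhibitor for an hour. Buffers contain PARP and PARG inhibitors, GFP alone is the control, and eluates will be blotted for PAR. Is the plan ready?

The bait is abundant and influences the very response that generates its ligand. Such a protein can empty its own precipitate by preventing the ligand from forming. Excess CHD6 suppresses peroxide-induced PAR even with PARG inhibited, which is why capture on biotin-PAR beads is used in place of direct co-immunoprecipitation.

That effect, however, requires the excess protein to be inside the cells making the polymer. Here the donor cells are untransfected, and synthesis has ended before bait and PAR meet. Run the experiment as written, wash the beads, and compare PAR in the GFP-CHD6 and GFP-only eluates.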